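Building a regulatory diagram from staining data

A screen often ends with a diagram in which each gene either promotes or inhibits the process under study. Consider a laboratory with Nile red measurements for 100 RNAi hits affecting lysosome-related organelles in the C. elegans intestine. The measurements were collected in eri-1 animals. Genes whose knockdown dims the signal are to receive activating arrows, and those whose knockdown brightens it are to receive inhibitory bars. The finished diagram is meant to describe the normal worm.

Every arrow depends on the sign of an effect, and that sign may belong to the screening strain. It is tempting to assume that wild type gives the same answers more faintly. Many hits do weaken, but a few reverse, and some reversals are large. About one hit in twenty, possibly more, is a working allowance. That figure rests on little evidence, so the signs must be measured before the diagram is drawn.

First, assay the hits in both strains in parallel at matched stages, using two-sided tests and retaining contradictory results. Include pgp-2 and glo-3 knockdowns, which should reduce staining in either background.

Second, calculate within each strain:

effect = log2(knockdown signal / empty-vector signal)

Graph the wild-type effects against the eri-1 effects, adding the line of equality and both zero axes. A high correlation does not validate individual arrows.

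Third, label each hit retained, weakened, unresolved or reversed. A reversal requires the two confidence intervals to fall on opposite sides of zero, followed by independent confirmation. Retained and weakened hits support provisional arrows, while unresolved hits remain unsigned.

Fourth, examine images of the reversed group for arrest, small bodies or intestinal injury. Severe knockdown can change uptake by harming the animal.

Fifth, investigate two plausible but unproven causes. Partial and severe loss of a product may act oppositely, so dilute the RNAi culture with empty-vector bacteria and feed it to eri-1 animals. Recovery of the wild-type direction points to depth. Failing that, compare gut-restricted with neuronal knockdown, since enhanced RNAi reaches tissues where a gene may play an opposing part. Genes expressed only in the intestine can still reverse. Batch effects and the physiology of eri-1 itself may also contribute.

Finally, give a reversed gene an arrow or bar only after checking a mutant allele or tissue-specific rescue. It may need separate connections for different tissues or degrees of depletion.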